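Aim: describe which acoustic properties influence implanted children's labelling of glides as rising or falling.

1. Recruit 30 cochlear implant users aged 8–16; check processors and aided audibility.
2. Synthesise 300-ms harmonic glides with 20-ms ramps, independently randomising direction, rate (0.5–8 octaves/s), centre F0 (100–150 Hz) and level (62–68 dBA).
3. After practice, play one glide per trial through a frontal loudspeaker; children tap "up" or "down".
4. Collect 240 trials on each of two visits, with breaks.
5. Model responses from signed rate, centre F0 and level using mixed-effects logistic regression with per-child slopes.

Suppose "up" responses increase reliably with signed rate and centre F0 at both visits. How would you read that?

We should start with what reaches the child. In normal hearing, resolved harmonics make a glide a clear pitch movement. An implant mostly delivers envelopes in broad channels, so the same glide can change modulation rate, the balance across electrodes and loudness. That would matter if we were claiming a pitch mechanism, but our aim concerns which acoustic properties influence labels, and any of those routes counts.

Could overall level or a favourite button explain the pattern? Level is independently randomised and modelled, while a general preference for "up" shifts the intercept. Neither should create these slopes. The centre F0 effect is also unlikely to be a sampling artefact, because centre and direction are independent. Children may simply tend to call higher sounds "up".

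Now let's write down how the stimulus properties are related. Every glide lasts 0.3 seconds, so its extent is its rate multiplied by 0.3, and we cannot separate speed from distance travelled. On an octave scale, final F0 equals centre F0 plus 0.15 times signed rate. A child who judged only how high the sound ended would therefore give us both positive slopes. So would a child who followed the movement but was biased by overall height. Repeating the result at a second visit shows stability without choosing between those strategies. Under either one, though, the properties we manipulated really do influence the answers.

I would go ahead as planned and read the result descriptively: over these ranges, children say "up" more often when a 300-ms glide has a more positive slope and when it is centred higher. I am fairly confident in that reading because both properties were randomised. The remaining risk lies in stretching it into a claim that the children track pitch movement or rate itself, which the stated aim does not require.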